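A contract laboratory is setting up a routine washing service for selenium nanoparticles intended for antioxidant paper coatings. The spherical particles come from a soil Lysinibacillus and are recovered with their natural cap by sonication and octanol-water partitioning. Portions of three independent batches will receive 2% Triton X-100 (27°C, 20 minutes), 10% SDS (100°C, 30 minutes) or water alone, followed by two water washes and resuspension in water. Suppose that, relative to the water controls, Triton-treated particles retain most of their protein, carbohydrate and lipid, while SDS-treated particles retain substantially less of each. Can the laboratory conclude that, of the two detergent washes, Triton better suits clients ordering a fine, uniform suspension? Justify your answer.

I have evidence that the Triton wash leaves more of the natural cap, whereas the clients want small, uniform, well-dispersed particles. The link is plausible, since proteins and polysaccharides can keep particles apart through steric and electrostatic repulsion. But to rank the suspensions by cap retention, I need the washes to differ in nothing else that controls aggregation.

Batch variation does not trouble me, because each of three batches is split across all treatments. Sonication and octanol exposure are also shared. Heating is not: 30 minutes at 100°C could fuse or crystallise amorphous selenium. That prevents me from attributing any difference to the detergent alone, although it is legitimately part of the SDS wash being offered. It might favour Triton, but the composition results cannot tell me whether it happened.

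I also have to consider what each wash leaves behind. SDS binds to proteins and hydrophobic surfaces, adding negative charge, and two water washes need not remove it all. Particles that have lost much of their cap could therefore remain well dispersed, but findings on this conflict, with size holding steady after SDS in some experiments and increasing in others. Hot SDS may also dissolve cell debris and extracellular material that glue particles together. Conversely, some of the protein, carbohydrate and lipid surviving Triton could be that very glue. Resembling the water control is no assurance, since I do not know that the control is finely dispersed either.

The same composition results could thus accompany a finer suspension after either wash. Choosing Triton now risks selling well-coated but clumped particles, so the laboratory cannot yet draw that conclusion. I would choose the wash by comparing size distributions in the final aqueous suspensions, using dynamic light scattering at matched selenium concentrations, both fresh and after a realistic storage period, and checking for settled material that the measurement would miss.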